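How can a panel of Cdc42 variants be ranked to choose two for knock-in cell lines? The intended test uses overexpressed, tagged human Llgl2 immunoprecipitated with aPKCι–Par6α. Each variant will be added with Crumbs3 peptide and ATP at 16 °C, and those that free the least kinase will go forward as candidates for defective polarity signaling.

Most people would first add each mixture directly to washed beads. However, ATP by itself removes most of the kinase in a couple of minutes, so even an inactive variant will look effective.

**Fix:** Load the beads with 10 μM ADP and 10 mM MgCl₂ first. Then add 100 μM ATP, 100 μM GTPγS, 100 μM Crumbs3 C-terminal peptide and 1.4 μM variant. Run ATP alone and a complete Cdc42 Q61L reaction as references. Take several samples over 15 minutes, and stay at 16 °C, because the effect can't be assumed at 30–37 °C.

**Expected behavior:** Most kinase stays bound with ATP alone, and essentially all leaves in the Q61L reaction.

**If background stays high:** Try extending loading until ATP-only release stops falling, omitting later nucleotide-free washes and titrating the ADP:ATP ratio. These adjustments are reasonable but may not help. If they fail, investigate other causes, including a lost partner.

**Decision:** Choose variants for knock-in only from preloaded runs in which the two references separate clearly.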